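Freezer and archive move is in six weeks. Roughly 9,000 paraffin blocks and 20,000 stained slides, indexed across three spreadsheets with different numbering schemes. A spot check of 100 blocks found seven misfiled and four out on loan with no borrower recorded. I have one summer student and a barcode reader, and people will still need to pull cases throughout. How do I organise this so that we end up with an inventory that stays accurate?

Build one inventory, move everything in its existing order, and leave most of the item-level checking until afterwards. One student cannot reconcile 29,000 items in six weeks, but can make every drawer traceable. Your spot check suggests roughly 600 misfiled blocks and 350 untraced loans, so record what is physically there.

In week one, merge the spreadsheets and make the originals read-only. Use your laboratory information system if it tracks storage, or otherwise a simple database such as REDCap. Give each item a unique ID, keeping its old number and source sheet as searchable fields so that clashes stay visible. Barcode every drawer, box and shelf. Assign items to drawers and drawers to shelves, so moving a drawer takes one scan.

Start the loan rule immediately: nothing leaves without a recorded borrower and due date, and a marker card in its place. Offer one daily pull and a returns tray, with only named people refiling. Email an amnesty for outstanding loans.

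In weeks two to five, record each drawer's number range and photograph its contents, then label and scan blocks, starting with active studies. Time the first 200. At a minute each, 9,000 take 150 hours, so this is tight. Put puzzles on a list for you to resolve weekly, and index slides by case and drawer only. If you fall behind, finish the drawer records and barcode the remaining blocks after the move or whenever they are pulled.

Keep week six for packing, with urgent pulls only for the two or three moving days. Pad part-filled drawers, keep blocks out of hot vans, and scan containers out and in. Check the new floor's load rating now, as slides are very heavy. For frozen stock, have a cold backup freezer and dry ice ready.

Before the student leaves, name a permanent owner and deputy. They should chase overdue loans and audit 50 items monthly, checking both record to shelf and shelf to record.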